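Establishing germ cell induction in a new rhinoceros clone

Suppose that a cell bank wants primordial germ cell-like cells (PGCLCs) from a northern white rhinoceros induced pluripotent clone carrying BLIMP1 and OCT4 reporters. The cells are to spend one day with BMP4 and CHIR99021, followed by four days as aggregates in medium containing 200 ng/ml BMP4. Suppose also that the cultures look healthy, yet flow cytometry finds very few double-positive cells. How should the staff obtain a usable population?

Test aggregates without BMP4 beside the usual dose. Raising the dose is tempting, but after this preinduction further BMP4 can suppress PGCLC formation, and omitting it can give efficient induction. The benefit is established in only one northern white rhinoceros line, so compare doses in the new clone as follows.

1. Prepare Advanced RPMI 1640 with 10% knockout serum replacement, 1× nonessential amino acids and 1× GlutaMAX.
2. Preinduce one batch on fibronectin for 24 hours in this medium with 10 ng/ml BMP4, 6 µM CHIR99021 and 10 µM Y-27632.
3. For aggregation, supplement fresh base medium with 100 ng/ml SCF, 50 ng/ml EGF, 10 ng/ml LIF, 10 µM Y-27632, 2.5 µM endo-IWR1, 10 µM forskolin and 10 µM bpV(HOpic). Keep IWR1 and forskolin throughout, as removing either lowers induction when BMP4 is present.
4. Divide the batch among zero, an intermediate dose such as 50 ng/ml, and 200 ng/ml BMP4, seeding 6,000 cells per low-attachment U-bottom well. For the zero condition, simply leave BMP4 out, and do not substitute a BMP inhibitor.
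5. On day 4, dissociate a known number of aggregates and count the live cells. Set the BLIMP1 gate on undifferentiated cells and the OCT4 gate on reporter-free cells. Never use the BMP4-free aggregates as the negative control, because they may hold the best PGCLC population.
6. Record the double-positive percentage. Also calculate yield as positive fraction × live cells per aggregate, since a larger share need not mean more cells.

If zero wins, confirm identity by staining for SOX17, TFAP2C and OCT4, repeat the induction, and adopt that condition. If an added dose wins, keep it. If all three are poor, revisit preinduction and WNT inhibition. When cells are too scarce for the comparison, make omission of aggregate BMP4 the first change for this clone.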